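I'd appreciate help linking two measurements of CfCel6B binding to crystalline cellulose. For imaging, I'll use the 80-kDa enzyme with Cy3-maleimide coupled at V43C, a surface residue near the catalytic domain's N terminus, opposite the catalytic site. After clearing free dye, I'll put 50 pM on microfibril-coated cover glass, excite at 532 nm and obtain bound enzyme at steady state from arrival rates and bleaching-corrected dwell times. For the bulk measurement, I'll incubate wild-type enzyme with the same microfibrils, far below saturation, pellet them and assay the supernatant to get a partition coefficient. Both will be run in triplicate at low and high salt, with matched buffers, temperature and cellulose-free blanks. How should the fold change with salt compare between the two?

I start with what each method measures. Arrival rate multiplied by mean dwell time gives the steady-state number bound, which at 50 pM should be proportional to free enzyme. Far below saturation, the bulk partition coefficient measures that same bound-to-free ratio. Accessible cellulose area and labelling efficiency affect the absolute scale but should cancel between salts.

Could V43C or Cy3 make the imaged enzyme misrepresent the wild type? The site is on the surface, away from the catalytic site and outside the cellulose-binding module, so I expect little disturbance. Even a constant twofold change in affinity would cancel in the ratio. The label would have to change the salt dependence itself, and one small dye away from the binding surfaces is unlikely to do much of that.

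I also wonder about salt-dependent sticking to glass or tubes, but the cellulose-free blanks at each salt cover that. Very brief visits missed by the camera would matter only if they carried a substantial, salt-dependent share of occupancy, and their brevity works against that.

I therefore expect the two fold changes to agree in direction and approximate size. If high salt lowers the bulk partition coefficient threefold, arrival rate multiplied by corrected mean dwell time should also fall about threefold.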